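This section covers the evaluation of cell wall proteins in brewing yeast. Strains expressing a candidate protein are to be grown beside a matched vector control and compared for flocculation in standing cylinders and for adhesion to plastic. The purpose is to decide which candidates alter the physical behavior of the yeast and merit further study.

Candidates are usually dropped when settling and plate staining are unchanged, but neither test measures how packed cells come apart. In one strain of the bacterium Photobacterium damselae, two adhesins escape both tests yet slow pellet dispersal. For yeast this is only a reason to look, and the bacterial settings below are starting values.

1. Dilute late-exponential cultures in medium to OD600 0.5, so that inputs match.
2. Centrifuge 5 mL in 15 mL tubes at 3,220 g for 5 minutes at 4 °C, so that all pellets form alike.
3. Roll the unbroken pellets in their supernatant at 33 rpm and room temperature, giving equal agitation.
4. Follow release with triplicate supernatant OD600 readings at 0, 30, 45, 60, 90 and 120 minutes. Try altering the spin and timing if the control does not disperse gradually.
5. Resuspend and confirm equal totals, because growth, lysis or clumps can distort the curves.
6. Repeat for three independent runs to establish consistency. Retain any reliably slower candidate, listing it under resistance to dispersal, separately from flocculation.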